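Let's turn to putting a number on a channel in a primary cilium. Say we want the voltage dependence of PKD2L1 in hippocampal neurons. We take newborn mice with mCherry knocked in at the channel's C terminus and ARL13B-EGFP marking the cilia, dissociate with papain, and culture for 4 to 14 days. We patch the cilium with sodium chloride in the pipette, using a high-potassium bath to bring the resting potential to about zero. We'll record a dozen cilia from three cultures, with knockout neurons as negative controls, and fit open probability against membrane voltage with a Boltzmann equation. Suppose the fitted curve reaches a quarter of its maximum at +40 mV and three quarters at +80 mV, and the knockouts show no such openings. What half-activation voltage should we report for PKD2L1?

I'll begin with the arithmetic. A Boltzmann curve is symmetric about its midpoint, so the quarter and three-quarter points at +40 and +80 mV put half-activation at +60 mV. The slope factor is 20 mV divided by ln 3, or about 18 mV.

Next I ask whether the voltage axis is right. In a cilium-attached patch, membrane voltage is the resting potential minus the pipette potential. The high-potassium bath brings the first term near zero, and although a cilium can sit at a somewhat different potential from the soma, I would expect only a modest residual under these conditions. That and the junction potential might contribute roughly 5 to 10 mV, which limits precision without changing the reading.

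I also wonder about mCherry, since every recorded channel carries it and the knockouts establish identity without testing the tag. The C terminus has regulatory regions, so an effect is possible. However, the tag sits at the end of a long cytoplasmic tail, away from the voltage sensor and pore, and the knock-in avoids channel overexpression. Nothing here suggests the shift of tens of millivolts that would materially alter the conclusion. Untagged littermates would be the comparison if exact equivalence mattered.

I would report a half-activation voltage of about +60 mV, with a slope factor of about 18 mV, specifying that it was measured for endogenously expressed PKD2L1-mCherry in cilium-attached patches of cultured hippocampal neurons under these ionic conditions.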